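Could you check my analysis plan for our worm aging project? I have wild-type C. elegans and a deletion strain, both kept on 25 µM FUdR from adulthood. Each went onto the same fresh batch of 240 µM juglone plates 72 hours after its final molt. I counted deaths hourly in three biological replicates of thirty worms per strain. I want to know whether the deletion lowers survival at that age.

A quick conclusion can misread aging when day 1 adults are the only young reference. Juglone resistance can climb until about day 3, and day 1 worms may die sooner than day 12 worms. Labs disagree on the early rise, so age comparisons need a pilot across several ages.

Your strains were both 72 hours past the molt, and your question concerns only that age. Go ahead with the ordinary analysis. Plot Kaplan–Meier curves, compare strains with a log-rank test stratified by replicate, and report each replicate's median survival times.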